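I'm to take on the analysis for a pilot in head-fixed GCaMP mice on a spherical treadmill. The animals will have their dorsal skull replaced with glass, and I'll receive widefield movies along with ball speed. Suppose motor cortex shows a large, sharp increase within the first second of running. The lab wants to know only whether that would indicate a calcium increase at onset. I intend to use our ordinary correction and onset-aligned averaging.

Is there a reason not to read this in the ordinary way? The case I know to watch for is imaging through cleared, intact skull. There, even GFP that cannot sense calcium brightens promptly when a mouse starts running and afterward fades slowly. Part of an early GCaMP peak can then be artifact, and I'd need matched GFP-only animals to judge how much.

These mice will have glass where the skull was, however. That largely eliminates the quick brightening, leaving little to account for a large, sharp increase.

The slow fading does carry on under glass. It would matter if I were asked about suppression later in the bout, but the question stops at the initial rise. Nobody is asking me to interpret a tiny deflection, either.

I'll therefore find the onsets from ball speed, apply our normal correction, calculate ΔF/F against the preceding rest, and average within and then across mice. If motor cortex shows that large, fast rise, I'll report it as mainly calcium.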